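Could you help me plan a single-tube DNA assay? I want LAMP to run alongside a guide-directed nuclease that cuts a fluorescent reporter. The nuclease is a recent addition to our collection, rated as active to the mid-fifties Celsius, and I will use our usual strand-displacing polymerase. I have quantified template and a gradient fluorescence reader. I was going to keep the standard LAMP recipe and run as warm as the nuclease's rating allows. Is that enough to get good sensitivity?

A rating for the nuclease alone may not hold in the complete reaction. SfaTnpB, for example, works to about 55 °C by itself, yet gives no signal in full-strength Bst 3.0 LAMP at 54–65 °C, despite good amplification. It is inhibited by primers and polymerase together, and detects best at 46–48 °C in a diluted, low-primer mix. Your enzymes might share that preference, so check as follows.

1. Prepare complete reactions at full and one-third primer concentration.
2. Run both at 44, 48, 52, 56 and 60 °C, with 1,000 target copies and matching no-template controls.
3. Compare reporter signal against those controls. Don't rank by electrophoresis, as a cool reaction can be bright with no visible product.
4. Should everything stay dark, add heat-inactivated amplicon. Signal then points to failed amplification, while continued darkness points to an inactive nuclease.
5. Take the strongest conditions through a template dilution series.

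Keep ordinary LAMP conditions if they come out ahead. If a cooler or leaner reaction gives more signal and its detection limit holds up, make that your protocol.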